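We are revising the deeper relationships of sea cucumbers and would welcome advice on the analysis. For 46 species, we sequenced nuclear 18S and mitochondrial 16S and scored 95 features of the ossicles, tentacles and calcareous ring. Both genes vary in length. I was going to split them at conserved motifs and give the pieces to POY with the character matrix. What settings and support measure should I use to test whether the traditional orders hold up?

Splitting at motifs and leaving every piece unaligned is customary, but it lets your ossicle characters influence the whole alignment. Even with all costs equal, nucleotides can be rearranged to suit the traditional orders, concealing the disagreement you want to test. Unrelated species with similar sequence lengths may also cluster.

Begin by matching the sequences to secondary-structure models, working from close relatives outward. Use RNAalifold on doubtful parts, and look for compensatory changes to verify pairing.

Next comes the main safeguard. Freeze every region that aligns confidently across all 46 species, gaps included, with POY's prealigned option. Apply equal costs and count gaps as a fifth state. Inspect these blocks closely, because errors are frozen too.

Leave only variable loops, stems of changing length and slipped pairings unaligned, with one fragment per region. A variable stem tip belongs with its terminal loop. Alternative structures and insertions in different helices need separate fragments, so that unrelated bases cannot be matched. Treat having or lacking a helix as a single character, and drop nucleotides of novel helices with no equivalent elsewhere.

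Now search all partitions jointly, with morphology weighted one. To explore other costs, alter only the unaligned regions and set the morphological weight to (molecular length under the new costs) / (molecular length under equal costs). Keep the scheme with the smallest incongruence, which is (combined length − summed separate lengths) / combined length.

Give Bremer values, since jackknifing whole fragments cannot be compared with jackknifing sites. Both ignore uncertainty in the alignment.

Finally, build trees from the frozen sites, the complete molecular data and the anatomy individually. Try an unconstrained combined run, whose lower cost is no recommendation, and a second anatomical matrix if available. Watch for well-supported molecular groups disappearing while the implied alignment follows the anatomy. These checks matter because the procedure has had little testing and its accuracy is unproven.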